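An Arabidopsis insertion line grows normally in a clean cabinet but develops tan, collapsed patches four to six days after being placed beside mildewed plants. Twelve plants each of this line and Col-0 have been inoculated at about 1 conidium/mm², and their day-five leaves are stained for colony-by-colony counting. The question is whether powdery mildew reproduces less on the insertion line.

A conidiophore count reflects production accumulated up to harvest time T, and production requires living host cells. Suppose the mutant supports normal growth until a response begins at time L, marked by lesions.

If T comes before L, the genotypes give equal expected counts, however strong the later resistance. A difference can accumulate only during T − L.

Now L can depend on dose, with sparse spores provoking a later, weaker response. To widen the interval, therefore, advance L by applying about 100 conidia/mm² and extend T to seven days, aiming for a gap of about three days.

At that density colonies merge, so area becomes the denominator:

Conidiophores/mm² = total count ÷ (number of fields × field area).

Use five random 0.16 mm² fields on one stained leaf from each plant. Dropping dead or empty fields would inflate the estimate, so keep them. The sparse series still tests early growth.

This argument does not establish that necrosis causes resistance, and evidence for density's separate effect is limited. Check it by scoring several doses per area on both days.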